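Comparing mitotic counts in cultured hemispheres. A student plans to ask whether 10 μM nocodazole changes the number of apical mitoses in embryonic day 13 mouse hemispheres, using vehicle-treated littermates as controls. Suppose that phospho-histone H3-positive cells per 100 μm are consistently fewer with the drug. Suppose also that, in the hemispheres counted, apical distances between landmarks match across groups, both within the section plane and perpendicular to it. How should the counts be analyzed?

Counts per unit length mislead when treatment changes the size of the surface. In cerebral wall slices of this age, 10 μM nocodazole increases apical length about 1.2–1.3-fold, sufficient to reduce density by about 20% with no loss of mitoses. Experience differs among laboratories, which is why each preparation should be measured. Where lengthening appears, treated density can be multiplied by the ratio of treated to vehicle length to correct along that axis.

Here the measurements settle the matter. Lengths agree within the sections, so the ratio is 1. They also agree in the perpendicular direction, so cells have not been spread over more sections. Both measurements come from the counted hemispheres, and therefore take precedence over any figure from slices. Applying the slice factor would mask a real difference.

The ordinary analysis is correct. The student should divide each count by the length scored, average the sections for each embryo, and compare groups with embryos as the replicates. She should then present the raw densities beside the matching lengths, and report that the treated hemispheres contain fewer apical mitoses.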